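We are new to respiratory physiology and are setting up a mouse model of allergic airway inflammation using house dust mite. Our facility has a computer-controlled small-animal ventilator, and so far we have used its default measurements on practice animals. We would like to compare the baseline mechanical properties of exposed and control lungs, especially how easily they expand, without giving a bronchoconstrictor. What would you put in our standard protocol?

The most consequential choice is the state of the lung when inflation begins. The same inflamed mice can appear about 3% less compliant by oscillometry, about 6% less by a partial pressure–volume loop, and about 35% less by a full-range loop after degassing. Both loops can reach the same peak pressure. The likely advantage of degassing is that all lungs begin equally empty. Write that maneuver into the protocol as the primary measurement.

1. Book the session within three days of the final exposure, while the deficit is large.
2. Anesthetize deeply, connect the airway and test for leaks. Run any default measurements now, because the animal will not survive degassing.
3. Ventilate on 100% oxygen for around five minutes, then keep the airway closed for around five minutes while the oxygen is absorbed. Incomplete absorption will distort the volumes.
4. Apply a slow inflation ramp to 40 cmH₂O, and log the delivered volume as total lung capacity (TLC).
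5. Bring the pressure down to −10 cmH₂O. Log the remaining air as residual volume (RV), and calculate vital capacity as TLC − RV.
6. Divide the volume change by the pressure change over the linear portion of deflation, usually 3–7 cmH₂O, to obtain compliance. Use identical limits every time. These limits and the degassing times are conventions, so consult your instrument's settings.
7. Report the percentage of TLC remaining at 10 cmH₂O during deflation.

Three or four mice per group can be enough with this endpoint, compared with dozens for partial loops and over a hundred for oscillometry. Those estimates come from one laboratory's female BALB/c mice, so run a pilot, particularly with another strain or sex.

Finally, require every report to state the maneuver. A null result from the smaller maneuvers never establishes normal compliance, and a full-range deficit alone proves neither tissue stiffening nor hyperresponsiveness.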